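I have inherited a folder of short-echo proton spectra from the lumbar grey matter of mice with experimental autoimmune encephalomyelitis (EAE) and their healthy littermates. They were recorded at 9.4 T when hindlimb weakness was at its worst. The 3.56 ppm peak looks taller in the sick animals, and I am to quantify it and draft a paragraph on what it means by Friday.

Ordinarily I would label this peak myo-inositol and write "gliosis", but that brain convention overlooks glycine, which appears to supply most of the signal in mouse lumbar grey matter. A fit lacking glycine can credit that signal to myo-inositol. I will put both in a sequence-matched basis from the outset. If myo-inositol's Cramér-Rao bounds mostly exceed about 15%, I will call its change undetermined. Evidence in EAE is limited, but glycine is the likelier source of the rise. My paragraph can claim gliosis only with separate support, such as glial staining.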